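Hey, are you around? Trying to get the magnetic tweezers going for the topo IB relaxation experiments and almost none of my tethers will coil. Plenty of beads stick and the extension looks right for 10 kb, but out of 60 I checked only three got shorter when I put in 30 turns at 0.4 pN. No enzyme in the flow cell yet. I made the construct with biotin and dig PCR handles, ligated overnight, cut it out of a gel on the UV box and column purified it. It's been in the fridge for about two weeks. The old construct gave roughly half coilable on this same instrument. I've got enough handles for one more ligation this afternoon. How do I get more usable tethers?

Your DNA is most likely nicked from the UV box, and one nick prevents coiling. Incomplete ligation is next, especially if the buffer's ATP is old.

First, spend five minutes retesting a few tethers at 0.3 pN with 50 to 60 turns, in case the force is underestimated and they haven't buckled. If they stay flat, remake it.

Use backbone that hasn't seen UV, fully digested handles and fresh ligase buffer, overnight at 16°C. Skip the gel and column afterwards: add EDTA, heat at 65°C for ten minutes and dilute. If free handles compete too much for binding, gel purify part of it, cutting under blue light. Use wide-bore tips and don't vortex.

Meanwhile, those three coilable tethers are usable, and a nick repair mix may rescue some existing stock.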